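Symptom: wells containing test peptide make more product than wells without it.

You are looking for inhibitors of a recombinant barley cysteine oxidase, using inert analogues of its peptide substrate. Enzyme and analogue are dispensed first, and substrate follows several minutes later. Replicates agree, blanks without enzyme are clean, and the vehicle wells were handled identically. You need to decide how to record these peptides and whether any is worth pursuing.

Such readings can arise when an enzyme binds a substrate lookalike that it cannot process. The proposed explanation is that it shifts into a more active shape and stays there after real substrate displaces the lookalike. The gain can be several-fold and can outweigh true inhibition. Identical handling of vehicle wells is no safeguard, as their enzyme has bound no analogue. This picture rests on Arabidopsis PCO4 alone and the mechanism is unproven, so test it on a few of your barley analogues first.

The remedy is to let analogue and substrate arrive at the same moment.

1. At pH 8, make solution A with 0.2 µM enzyme, 40 µM Fe(II) and 2 mM ascorbate. Make solution B with 40 µM substrate and 10 mM TCEP.
2. For the screening wells, include 400 µM analogue in B. For diagnostic wells, include it in A instead.
3. Repeat both layouts with vehicle and with an unrelated peptide.
4. Keep A and B apart for six minutes at 25 °C, then mix equal volumes.
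5. Transfer samples into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Take each slope before that reaction begins to level off.
6. Within each layout, calculate R as the analogue slope over the vehicle slope.

Record a peptide as inhibitory when its screening R is under one by more than the controls vary, then verify with a dilution series added through B. Do not record R near one as absence of binding, because simultaneous addition may leave some enhancement.

A larger R in the diagnostic wells suggests priming, and a smaller one suggests slow inhibition. Unrelated peptides can lift rates modestly too, so use them as the benchmark. Also assay enzyme straight after dilution. If the analogue only maintains that absolute rate, it may be protecting the enzyme during the wait. If the layouts agree, preincubation is not the explanation and can be kept.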